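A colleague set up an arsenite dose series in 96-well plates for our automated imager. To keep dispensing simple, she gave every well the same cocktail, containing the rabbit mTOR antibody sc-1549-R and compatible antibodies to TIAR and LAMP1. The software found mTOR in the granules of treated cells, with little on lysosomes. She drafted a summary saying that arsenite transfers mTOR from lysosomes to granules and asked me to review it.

The plate cannot support the claim that mTOR leaves lysosomes. Her antibody reveals the granule population and can miss lysosomal mTOR that Cell Signaling 7C10 would still show after arsenite. Imaging more wells only repeats that blind spot.

The main repair is to the plate map. Every dose, including zero, needs paired wells, one receiving 7C10 and the other sc-1549-R. They must be separate because an anti-rabbit secondary would bind both. She can keep both compartment markers in every well.

The software should then take lysosomal enrichment from the 7C10 wells and granule enrichment from the sc-1549-R wells, each calculated as mean intensity in the marker mask divided by mean intensity in a surrounding cytoplasmic ring. This gives two dose curves, which must not be summed or converted into shares of total mTOR.

I also recommended mTOR knockdown wells for each antibody. Their differing preferences rest on qualitative observations, and cross-reaction in granules has not been fully ruled out. Any statement about mTORC1 will need Raptor wells too.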